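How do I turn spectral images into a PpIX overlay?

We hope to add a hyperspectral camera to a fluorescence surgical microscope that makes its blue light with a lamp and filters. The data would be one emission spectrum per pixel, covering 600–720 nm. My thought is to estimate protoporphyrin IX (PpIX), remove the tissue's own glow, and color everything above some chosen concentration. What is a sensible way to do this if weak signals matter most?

Be careful about how you remove that glow. Although tissue autofluorescence declines over your range, the recorded background may go up. This occurs on the Zeiss Pentero with Blue 400, and it is cheap to allow for on any filtered-lamp microscope. A model that can only decline will miss such a background, probably giving you wider errors and low estimates of weak PpIX.

Estimate everything together by least squares:

F(λ) = a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60

Here Pₖ are the photoproduct spectra, and b₁ is allowed to be positive or negative.

I would also drop the chosen concentration. A few percent more blood can raise the detection limit severalfold, so any single value will be too strict in some places or too lax in others. Get each pixel's covariance from s²(AᵀA)⁻¹, where s² is its residual variance and A is the design matrix, and work out the 99.99% confidence half-width h of a. Uncolored tissue can still contain PpIX near the limit, but you will get a cleaner background than with concentration-scaled opacity. Use opacity 1 − h/a when a is above h, and zero otherwise.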